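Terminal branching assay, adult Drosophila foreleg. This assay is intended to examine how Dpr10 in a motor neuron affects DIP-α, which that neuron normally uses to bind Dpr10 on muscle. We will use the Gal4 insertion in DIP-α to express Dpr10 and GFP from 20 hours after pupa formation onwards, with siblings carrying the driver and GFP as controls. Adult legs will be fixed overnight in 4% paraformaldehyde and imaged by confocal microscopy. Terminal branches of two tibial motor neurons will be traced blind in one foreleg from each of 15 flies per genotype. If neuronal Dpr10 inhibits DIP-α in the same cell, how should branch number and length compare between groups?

DIP-α on these axons binds Dpr10 on muscle to establish and stabilize terminal branches during pupal development. Expression from 20 hours after pupa formation covers the period when those branches form. If neuronal Dpr10 inhibits DIP-α in the same membrane, less DIP-α will be available to engage the muscle, and the arbors should resemble those with reduced DIP-α function. Both groups carry the Gal4 insertion, so any effect of the insertion itself is shared.

Could the extra surface protein disturb branching simply by overloading the cell? That would require enough protein to impair secretion or general axon growth, and fly motor neurons usually tolerate Gal4-driven membrane proteins well, as their routine labelling with membrane-tethered GFP illustrates. Any such burden would also tend to reduce branching, so it would not cancel or reverse the predicted difference.

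Both tibial motor neurons should have fewer terminal branches and a shorter total branch length in Dpr10-expressing flies than in sibling controls. With strong inhibition, axons should still reach the tibia but retain few or no terminal branches.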